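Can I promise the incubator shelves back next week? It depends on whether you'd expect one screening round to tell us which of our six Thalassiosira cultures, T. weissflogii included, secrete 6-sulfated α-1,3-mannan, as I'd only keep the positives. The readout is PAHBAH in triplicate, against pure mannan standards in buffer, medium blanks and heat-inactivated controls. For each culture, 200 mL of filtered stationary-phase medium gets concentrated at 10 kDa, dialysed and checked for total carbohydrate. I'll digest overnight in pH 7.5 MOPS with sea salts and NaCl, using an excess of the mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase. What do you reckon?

PAHBAH registers reducing ends, so the difference between active and heat-inactivated digests measures the ends your enzymes managed to create overnight. For that to mean secretion, the mannan must reach the medium, survive concentration and be digested in the resulting sample. Because you will discard the negatives, it matters most that an absent signal really means absent mannan.

Several of those steps are reasonably secure. Stationary-phase medium has had time to accumulate polymer, a large polysaccharide should stay above a 10 kDa membrane, and total carbohydrate will expose a gross loss. Dialysis removes free sugars, the heat-inactivated controls account for existing reducing ends, and enzyme specificity makes a signal from another glycan unlikely.

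What remains unshown is that the enzymes work in each concentrate. Your standards demonstrate digestion of pure mannan in buffer, and the medium blanks contain nothing the diatoms released. Concentration and dialysis retain the other secreted macromolecules along with the mannan, including proteins and other sulfated polysaccharides that could bind or inhibit the enzymes. If the sulfatase is blocked, the downstream enzymes may have little they can cut. Excess enzyme helps, but an excess judged in buffer may not be one here. An inhibited sample would contain plenty of carbohydrate and give three consistent negatives, exactly like a culture making a different polymer. Inhibition is only a risk, but it could differ between cultures, so even a positive T. weissflogii would not validate the other five.

I would expect one round to identify positives, but I wouldn't promise the shelves yet. In that same round, spike an aliquot of each concentrate with a modest amount of pure mannan before digestion, and compare the added signal with the same amount in buffer. Where the spike is recovered and the unspiked sample is negative, discard the culture and release its space. Where recovery is poor and the sample is negative, keep the culture, purify its concentrate by anion exchange and repeat the spiked digest before deciding.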